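Have you ever wondered how a real effect can vanish in a well-run experiment? Immunologists meet this when they immunize mice with a protein crowded with chemical tags. Tag-binding B cells win so overwhelmingly that deleting a gene which restrains them adds almost nothing. With fewer tags, its influence emerges. An output at its ceiling says little until the input is brought low enough.

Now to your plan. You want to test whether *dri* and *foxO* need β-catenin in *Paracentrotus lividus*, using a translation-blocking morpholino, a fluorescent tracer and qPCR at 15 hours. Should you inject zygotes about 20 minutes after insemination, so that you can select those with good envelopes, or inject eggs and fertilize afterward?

Waiting leaves your input too high, much as the crowded tags do. Fertilization launches a burst of β-catenin synthesis, and your morpholino spares finished protein. Both genes could look unaffected, and you would wrongly call them independent.

Please inject the eggs. These skeletogenic genes need β-catenin, but about 20 minutes of translation brings them to roughly control qPCR levels. That timing applies to light-activated morpholino, and I would expect direct injection to behave similarly. Either schedule should animalize the embryos, so their shape won't warn you. Add sperm only after injecting, keep the fertilized, tracer-positive embryos, and compare them with control-injected siblings.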